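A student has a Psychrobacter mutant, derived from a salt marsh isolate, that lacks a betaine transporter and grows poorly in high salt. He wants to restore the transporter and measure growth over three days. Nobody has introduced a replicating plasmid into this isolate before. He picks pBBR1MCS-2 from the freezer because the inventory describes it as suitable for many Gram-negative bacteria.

1. Why might his choice yield no transconjugants?

Conjugation only delivers DNA. Colonies require replication, which pBBR1MCS-2 cannot be trusted to achieve in Psychrobacter.

2. What should he start with?

He should use a shuttle with a native Psychrobacter replicon. Adding a native plasmid's replication gene, promoter and origin can make his backbone usable.

3. Could the plain vector still work?

Yes. Reports conflict, and it allows complementation in at least one strain. Before cloning, he should test both vectors empty in his mutant, recover intact plasmid, and score resistance after three unselected days.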